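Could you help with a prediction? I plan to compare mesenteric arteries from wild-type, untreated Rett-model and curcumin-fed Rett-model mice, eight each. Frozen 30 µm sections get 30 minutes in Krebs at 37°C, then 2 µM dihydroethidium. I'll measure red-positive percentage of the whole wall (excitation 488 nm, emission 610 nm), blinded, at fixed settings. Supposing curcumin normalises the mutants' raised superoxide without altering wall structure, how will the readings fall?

Let's imagine we got a misleading ranking despite blinding and fixed settings, and work backwards. Those precautions cannot tell us what made a pixel red, so we start with the chemistry. Dihydroethidium gives 2-hydroxyethidium with superoxide and ethidium through other oxidation routes, and both contribute at 610 nm. Thawed sections also lack the intact metabolism of a living artery, although their oxidases can remain active. To lose the expected pattern, we would need unrelated oxidation to swamp the superoxide difference or to run the opposite way between groups. With identical handling, a shared background that reduces contrast is much more likely. We can check the superoxide contribution by treating adjacent sections with PEG-superoxide dismutase.

Next, we could have counted fluorescence that never came from the probe. Elastic laminae fluoresce under 488 nm light, and curcumin is fluorescent too. However, both emit mainly in the green, and wall structure is unchanged by the treatment we are supposing. Dietary curcumin is also poorly absorbed and rapidly conjugated, and the Krebs incubation should remove some of what remains. It would have to supply about as much red signal as the treatment removed to hide the rescue, which is implausible at those tissue levels.

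Finally, we could have hit a ceiling. The oxidised dye is brightest on DNA, so once every nucleus exceeds the threshold, positive area mostly reports nuclear area. That would require even wild-type nuclei to be almost uniformly positive. At a modest 2 µM, with a threshold that leaves wild-type staining sparse, extra oxidation should bring more pixels above the cutoff, although not proportionally.

We should therefore expect the highest red-positive percentage in untreated Rett-model arteries, with curcumin-fed mutants lower and close to wild type. That pattern would fit normalised superoxide, though the ratio of positive areas would not be the fold change in its production.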